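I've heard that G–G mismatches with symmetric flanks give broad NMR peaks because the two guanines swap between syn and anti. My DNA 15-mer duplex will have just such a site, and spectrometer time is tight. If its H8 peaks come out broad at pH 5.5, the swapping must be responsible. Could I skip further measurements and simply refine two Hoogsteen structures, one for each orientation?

Most people who knew that explanation would start by building the two structures, as I want to. But Hoogsteen exchange is only the probable cause, and a broad line doesn't identify the states behind it. Refinement would just hand back the syn torsions I had supplied.

Broad peaks with two upfield iminos would justify withholding anti restraints and testing Hoogsteen pairing first. To restrain a base as syn, I need positive evidence.

The cheapest route uses the sample I will already have. I can take quick aromatic and imino spectra at several temperatures well below melting, followed by one short-mixing NOESY where H8 is narrowest. I am looking for an H1′–H8 NOE that clearly outdoes the Watson–Crick guanines.

Should the peaks stay broad, my next attempt will be N1-methylguanosine at one mismatch position, looking for a downfield C8. Since the methyl might dictate syn, its duplex must also reproduce the remaining iminos of the unmodified one.

I will spend my first session on the temperature series and add syn restraints once a measurement supports them.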